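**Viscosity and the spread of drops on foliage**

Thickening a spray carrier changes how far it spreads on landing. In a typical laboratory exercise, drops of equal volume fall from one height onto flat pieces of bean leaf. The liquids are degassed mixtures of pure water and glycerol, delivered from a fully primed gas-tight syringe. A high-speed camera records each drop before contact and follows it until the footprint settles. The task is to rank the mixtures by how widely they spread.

The ordinary spreading factor, β = D/D₀, suits this exercise. It divides the footprint diameter by the diameter imaged before impact, and it assumes that the imaged drop is all liquid.

That assumption can fail when surfactant solutions are pipetted. They may carry bubbles that enlarge D₀ and depress β, and they should then be ranked by wetted area at equal liquid volume. Here the liquids are degassed, contain no surfactant to stabilise bubbles, and leave a syringe with no air in it. The imaged diameter can therefore be used as it stands.

1. Calibrate the image scale with a target placed in the plane of the falling drops.
2. Hold volume, release height and temperature constant. Temperature matters because the viscosity of glycerol mixtures is sensitive to it.
3. Measure D₀ in the last few frames before contact. For a slightly flattened drop of width w and height h, use D₀ = (w²h)^(1/3).
4. Find the impact speed from the distance travelled between frames, and confirm that it is similar for all mixtures.
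5. Measure the footprint diameter D at the same time after impact for every drop, choosing a time when all have settled. Record any drops that bounce or split separately.
6. Calculate β for each drop using its own D₀.
7. Repeat on fresh areas of several leaves, testing every mixture on each leaf and avoiding the main veins.
8. Rank the mixtures by mean β, and give confidence intervals that reflect variation between leaves.

For equal drops with roughly circular footprints, wetted area is proportional to β², so the mixture with the highest spreading factor also covers the most leaf. The conclusion applies to the drop size, speed and leaf surface tested. Retention under a field nozzle needs its own measurement.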